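An intervention can act on the steps that produce a readout, and so misrepresent what lies behind it. I've been reading about two examples.

Destroying the gene-activating cofactors CBP and p300 can raise production of a protein from an inducible transgene. The surplus possibly conceals that each molecule binds chromosomes less well, so the cofactors would seem unnecessary for binding.

After spinal injury, mice without alpha-synuclein can walk worse despite keeping more nerve fibres, probably because dopamine drive to those circuits is weak. Walking scores then hide the protection. The mechanisms differ, but both readouts have a second input.

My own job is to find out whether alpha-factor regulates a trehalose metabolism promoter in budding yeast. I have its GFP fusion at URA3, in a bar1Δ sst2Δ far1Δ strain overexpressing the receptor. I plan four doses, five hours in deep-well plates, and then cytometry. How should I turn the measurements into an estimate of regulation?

My second input is how much protein a treated cell accumulates generally. It sits between promoter and brightness as abundance does in the binding assay, or dopamine in walking. In strains like mine, pheromone is known to lift reporter per cell three- to fourfold from any promoter, even without Far1. I could invent induction or miss repression. Neither dose dependence nor a Ste12 requirement would help, since the boost has both.

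I have no separate inducer to turn down, so I'll measure the excess. PGK1 and TDH3 reporters at URA3, plus reporter-free cells, get every dose. I'll keep shmoos in the gate, subtract matched autofluorescence, and divide by linear side scatter. The controls' fold changes should then approach one. I'll cross-check my raw ratio against theirs, and test any remaining change by mRNA.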